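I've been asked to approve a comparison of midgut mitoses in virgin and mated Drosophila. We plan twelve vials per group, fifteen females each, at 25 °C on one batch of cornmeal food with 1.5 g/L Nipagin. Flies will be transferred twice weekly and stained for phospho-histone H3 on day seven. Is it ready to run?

The groups start in identical surroundings, but the treatment changes what else lives there. Whenever that happens, the environments can drift apart, and the control may acquire a stimulus of its own.

Here only the mated vials will hold larvae, whose churning probably restrains surface microbes. Virgin food can turn slimy despite this much preservative, and microbial stress makes gut stem cells divide. My baseline would rise, and I might report that mating does nothing.

So I can't trust a null until I know that the virgin food stays clean. I'll pilot virgins under the planned conditions, looking daily for a glossy or sticky film. If it appears, both groups get 3 g/L Nipagin with matched solvent, a starting dose to be checked for clean surfaces and normal survival and laying. I'll also transfer both every two days, recording each surface.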